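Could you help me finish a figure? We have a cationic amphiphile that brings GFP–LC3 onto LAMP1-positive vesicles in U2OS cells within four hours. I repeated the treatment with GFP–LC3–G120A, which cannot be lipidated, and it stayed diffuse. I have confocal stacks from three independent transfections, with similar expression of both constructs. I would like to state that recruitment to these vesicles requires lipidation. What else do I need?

You need both reporters in cells that cannot lipidate any LC3. Your U2OS cells still lipidate their own untagged LC3, which may be recruited in preference to the mutant. G120A can stay diffuse in such cells yet form puncta under the same treatment in an ATG5 knockout. Matched expression and further transfections cannot exclude this.

1. Obtain ATG5-knockout U2OS cells and their parental line. Confirm by immunoblot that the knockout has no LC3-II, even after chloroquine.
2. Express each reporter separately in each line.
3. Give all four combinations vehicle, your compound, or two hours of starvation, making twelve groups. Starvation should induce puncta only with normal GFP–LC3 in parental cells.
4. Calculate treated minus vehicle puncta per cell for each combination. Knockouts need their own baseline because they accumulate p62, which can gather unlipidated LC3 into aggregates.
5. Confirm that induced puncta lie on the LAMP1-positive membranes.
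6. Extract soluble protein from treated and vehicle cells with saponin. Blot the remainder for endogenous LC3, with a membrane protein as loading control. Compound-dependent retention of LC3-I, without LC3-II, in knockouts supports association without lipidation. Retention in parental cells too argues against a knockout artifact.

If both reporters respond in knockouts, lipidation is dispensable, although lipidated LC3 may be preferred when available. If only normal GFP–LC3 in parental cells responds, your claim is supported, provided the vesicles still form in knockouts. If the normal reporter alone responds in knockouts, investigate residual or ATG5-independent lipidation.

Your first reading may prove right. Evidence for this masking is limited, competition is an untested explanation, and nobody knows how often it occurs with chemicals. Until you have the knockout counts, write that G120A was not recruited in cells containing endogenous lipidated LC3, and leave the requirement open.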